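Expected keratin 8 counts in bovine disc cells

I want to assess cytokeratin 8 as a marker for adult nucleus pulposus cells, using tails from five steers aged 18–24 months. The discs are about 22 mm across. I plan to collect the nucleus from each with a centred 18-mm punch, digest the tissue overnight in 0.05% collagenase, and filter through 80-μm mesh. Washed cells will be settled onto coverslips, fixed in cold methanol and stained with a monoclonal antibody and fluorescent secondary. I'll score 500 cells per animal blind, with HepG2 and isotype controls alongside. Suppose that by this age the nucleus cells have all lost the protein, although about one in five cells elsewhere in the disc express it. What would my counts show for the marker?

A pure nucleus preparation would give essentially no stained cells, so the result depends on whether the punch stays inside the nucleus. In a bovine tail disc the nucleus spans roughly half the diameter, or about 10–12 mm here. An 18-mm punch leaves only a 2-mm rim behind and takes a thick ring of annulus fibrosus. Since area scales with diameter squared, roughly 55–70% of the core would come from outside the nucleus.

Annulus is generally at least as cellular as nucleus. It may digest less completely, but overnight collagenase will release plenty of its cells, and they will pass through the mesh. Blind scoring and the HepG2 and isotype controls won't reveal this, because the staining is real.

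You would therefore count roughly 10–15% positive cells, or about 50–75 per 500, and somewhat fewer if the annulus digests poorly. Keratin 8 would falsely appear to mark a subpopulation of adult nucleus cells. Use a central punch of about 6–8 mm, and stain whole-disc sections to locate the positive cells.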